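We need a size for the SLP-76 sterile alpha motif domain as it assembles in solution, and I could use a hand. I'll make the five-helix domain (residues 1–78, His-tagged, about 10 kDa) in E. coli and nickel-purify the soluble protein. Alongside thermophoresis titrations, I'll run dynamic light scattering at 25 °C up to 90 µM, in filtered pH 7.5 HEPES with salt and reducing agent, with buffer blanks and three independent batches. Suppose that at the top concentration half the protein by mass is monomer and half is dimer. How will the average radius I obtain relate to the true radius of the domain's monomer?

The domain first has to fold in the bacterial cytoplasm, then remain folded through lysis, nickel elution and buffer exchange. If it did not, an expanded, sticky chain could imitate self-association. However, sterile alpha motifs generally fold independently, this construct contains all five helices, and it is recovered from the soluble fraction. Near-neutral buffer with salt and reductant at 25 °C gives it little reason to unfold or form disulfide links while waiting. A substantial unfolded population is unlikely, and would tend to show itself as a radius nearer 3 nm or one that drifts upwards.

The molecules could also form a few large aggregates during concentration or transfer. At about 0.9 mg/mL, such a small protein scatters weakly, so even a fraction of a percent by mass could distort the average. The stated mixture contains none, and any stray material should appear as a separate slow component, which spinning or filtering the protein just before reading would usually remove.

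In the cuvette, each molecule then spends about half its time alone and half paired. Scattering per unit mass is proportional to molecular mass, so dimers supply two thirds of the signal and monomers one third. A compact dimer has roughly 1.26 times the monomer's hydrodynamic radius, and a more elongated one roughly 1.4 times. The instrument averages diffusion coefficients by intensity, so the compact case gives 1/(1/3 + (2/3)/1.26), or about 1.16 times the monomer radius, and the elongated case about 1.24 times.

The average at 90 µM should therefore exceed the true monomer radius by roughly 15–25%, for example about 2.0–2.1 nm against a monomer of roughly 1.7 nm. It will appear as one unresolved peak between the monomer and dimer sizes. This is a fair size for the assembling mixture, and it should fall towards the monomer value on dilution, as far as the signal allows.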